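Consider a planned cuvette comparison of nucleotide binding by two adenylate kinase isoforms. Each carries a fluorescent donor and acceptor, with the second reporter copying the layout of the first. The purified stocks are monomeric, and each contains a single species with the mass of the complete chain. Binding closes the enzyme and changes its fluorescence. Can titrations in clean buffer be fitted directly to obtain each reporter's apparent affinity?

Begin with how the signal arises. Fluorescence adds across species, so F = Σ cᵢfᵢ, where cᵢ is a species' concentration and fᵢ is its fluorescence per unit concentration.

For a multisubunit sensor, this sum can include whole complexes, smaller assemblies and cut chains. One reading cannot distinguish altered proportions from altered responses. The proportions must therefore be examined separately, using a sizing column with a singly tagged reference of the same isoform, plus a denaturing gel for fragments. Such mixtures do occur: in cleared HEK293 lysate, the CaMKII sensor Green Camuiβ contains much undersized material, although its α equivalent runs at full size.

Here, each reporter works as a monomer, which removes the assembly terms. Each stock contains only complete chains, which removes the fragment term. That leaves free and bound reporter, with bound fraction L/(K + L), where L is free nucleotide concentration and K is the apparent dissociation constant.

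Thus F = F₀ + ΔF × L/(K + L), with baseline F₀ and saturating change ΔF. Fit both titrations and compare K.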